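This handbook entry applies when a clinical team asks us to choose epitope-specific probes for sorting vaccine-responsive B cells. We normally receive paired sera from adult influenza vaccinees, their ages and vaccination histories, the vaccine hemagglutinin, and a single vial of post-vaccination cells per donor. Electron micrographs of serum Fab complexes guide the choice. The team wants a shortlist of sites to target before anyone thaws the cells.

1. Obtain older hemagglutinins matching each donor's likely exposures. Recalled cells can engage the vaccine through avidity even when their Fabs bind too weakly to be imaged on it. A shortlist based on that antigen alone could exclude them.
2. Complex both sera's Fabs with every antigen individually, including the vaccine protein, because strains are indistinguishable in negative stain.
3. Purify and stain quickly with matched delays, because complexes decay once free Fab is gone.
4. Shortlist sites that emerge or strengthen on any antigen relative to its own pre-vaccination map. That baseline keeps unchanged old responses off the list.
5. Confirm sites detected only on older strains by competition assays on both sera. The evidence for such misses is sparse, and the cells can be used only once.
6. Base each probe on the strain that revealed its site, because the desired cells are likely to bind it well.
7. Measure recovered monoclonals' Fab kinetics on the old and vaccine proteins. Weaker but measurable vaccine binding supports recall.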